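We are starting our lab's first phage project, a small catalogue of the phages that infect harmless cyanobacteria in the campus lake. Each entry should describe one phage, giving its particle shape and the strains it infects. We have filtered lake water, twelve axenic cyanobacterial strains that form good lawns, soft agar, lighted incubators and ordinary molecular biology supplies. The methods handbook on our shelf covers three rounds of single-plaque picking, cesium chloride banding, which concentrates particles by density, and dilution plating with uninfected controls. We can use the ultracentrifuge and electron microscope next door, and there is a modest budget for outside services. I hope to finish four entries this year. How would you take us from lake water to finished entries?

Each entry will claim that the particle in my picture is the thing that kills the listed strains. How could I get good plaques, a clean band and a sharp picture while that claim was false?

Contaminating bacteria seem unlikely with filtered water and axenic hosts. Toxic lysate could clear a lawn, but dilution plating will distinguish that from replication, because I will score only individual plaques.

A stock containing two phages is more troubling. Three rounds of picking should remove casual passengers, but they might not remove a partner that travels with the main phage, or a prophage released afresh by the host during infection. Axenic does not mean free of prophages, and an uninfected control could stay quiet. Cesium chloride will not settle it, since many tailed phages have similar densities. Even microscopy could show one shape when two similar phages are present. I might then publish their combined host ranges as one, or photograph the wrong particle.

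Most stocks will probably be fine, but the handbook steps give me no direct way to recognise the exception. Sequencing does, and four small genomes should fit a modest budget. It would also reveal whether I had isolated the same phage twice.

So I will spend the first three months plating lake water on all twelve strains, enriching where plaques are scarce, and taking about eight candidates through three rounds of picking. Over the next three, I will grow and band the best ones and send their DNA for sequencing. I will examine all the assembled material, since keeping only the largest contig would hide the very mixture I am looking for. Any stock with a substantial second phage genome gets repurified, on another host if possible, or replaced.

Microscopy and dilution plating across the twelve strains will then use those same sequenced preparations. Four entries seems realistic if the lake yields plaques early, and I will call each finished when one distinct genome, one particle shape and a repeatable host range belong to one stock.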